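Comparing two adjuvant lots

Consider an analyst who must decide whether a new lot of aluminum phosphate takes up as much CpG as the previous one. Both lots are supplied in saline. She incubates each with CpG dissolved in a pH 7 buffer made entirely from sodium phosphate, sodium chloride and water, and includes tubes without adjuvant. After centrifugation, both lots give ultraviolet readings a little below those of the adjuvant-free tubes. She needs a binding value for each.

Readings of this kind arise because adsorbed oligonucleotide sediments with the particles, while dissolved oligonucleotide remains above them and absorbs at 260 nm. The decrease measures binding provided that nothing else removes CpG.

That assumption can fail in formulations containing the detergent LDAO. At 0.05%, it appears to precipitate free CpG even at neutral pH and physiological ionic strength, sometimes invisibly. Modest uptake by a negative adjuvant should then be blamed provisionally on the detergent, which also depletes the adjuvant-free reference. Laboratories have not all seen the same behavior, so anyone using LDAO should compare recovery in its presence and absence, leaving out the aluminum.

This analyst's materials contain no detergent, and the ordinary calculation stands. She subtracts the matched blanks, corrects for dilution and computes the bound fraction as 1 − (sample absorbance/reference absorbance). She then compares the difference between lot means, with its uncertainty, against her acceptance limit. Low values for both lots are unsurprising, because aluminum phosphate and CpG carry like charges.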